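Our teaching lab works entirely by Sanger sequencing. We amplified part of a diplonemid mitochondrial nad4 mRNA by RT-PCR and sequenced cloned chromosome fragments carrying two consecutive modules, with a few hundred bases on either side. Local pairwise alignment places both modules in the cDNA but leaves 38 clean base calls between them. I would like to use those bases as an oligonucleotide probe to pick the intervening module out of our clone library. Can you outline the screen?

Hold the probe order, because your two clones may already contain its source. Diplonemid modules often have tightly packed editing sites near their ends. Inosine made from A appears as G in your cDNA trace, and uridine made from C appears as T. Local alignment trims off such a mismatched end whichever sequencer produced it, and a probe copied from edited RNA may fail to bind its own gene.

Open the sequences in an alignment editor, all in the mRNA's orientation. Keep the existing matches fixed and reveal about 50 more clone bases after the first and before the second. Without inserting gaps, compare them with the 38 bases, accepting clone A over cDNA G and clone C over cDNA T. Each clone might supply a share, but a handful of compatible bases can be chance. A leftover run of T may reflect appended uridines.

If the gap closes, check the genomic traces at each changed position, ideally in independent clones, and annotate two modules with edited sequence at their junction. Pursue a third module only if neither flank explains the stretch.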